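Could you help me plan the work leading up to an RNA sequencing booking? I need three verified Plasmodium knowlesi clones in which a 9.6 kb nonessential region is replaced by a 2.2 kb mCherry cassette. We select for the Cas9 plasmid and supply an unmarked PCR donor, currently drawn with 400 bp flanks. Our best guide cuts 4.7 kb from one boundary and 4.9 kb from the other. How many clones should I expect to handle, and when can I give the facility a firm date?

Your workload depends mostly on those flanks, so redraw them first. Nearly 5 kb from the cut, 400 bp arms may leave only about a seventh of the parasites edited, and unpredictably so. With 800 bp arms, plan on about half. You are unlikely to need a second guide. Plasmodium has no canonical end joining, so most cut parasites repair from the donor or die, which probably explains why distant edits remain common among survivors.

1. Keep your guide, and design arms of at least 800 bp immediately outside the deletion boundaries.
2. Join the arms to the cassette one after the other with nested primers. Your donor will be about 3.8 kb. If it ever grows beyond about 6 kb, build it as a plasmid.
3. Transfect and select as usual. Allow two to three weeks to reach 1% parasitaemia, since recovery is slower than for edits beside a cut.
4. After recovery, measure p, the fraction of parasites that are red. Earlier fluorescence includes unintegrated donor, and neither a junction band nor the recovery time tells you p.
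5. Clone by limiting dilution. The minimum for a 95% chance of one positive is ln(0.05)/ln(1 − p) clones. You need three positives, so allow about two and a half times that number. Twelve or so will do at one half, whereas one seventh would call for about fifty.
6. Test each candidate for both junctions and for absence of the deleted sequence, because wild-type parasites often persist in the bulk culture.
7. Pencil in the booking once you know p, adding your usual cloning and expansion time. Confirm it when three clones pass.

These fractions are planning estimates with little replication behind them, so trust your own count over them. If the deletion slows growth, edited parasites will probably be rarer, and you should clone earlier.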